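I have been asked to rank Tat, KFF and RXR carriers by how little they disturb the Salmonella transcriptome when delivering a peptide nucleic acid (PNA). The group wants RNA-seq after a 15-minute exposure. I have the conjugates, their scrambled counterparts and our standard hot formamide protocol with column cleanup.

My ranking needs comparable RNA from every arm. Hot formamide markedly alters apparent 23S and 16S sizes after Tat-PNA, cleanup notwithstanding, so I risk blaming Tat for my preparation. Free Tat and the other two conjugates at 5 μM would not alert me.

I'll keep the columns but open the cells with lysozyme (0.5 mg/mL in TE, five minutes, ambient temperature), which should preserve normal migration. I don't know how the shift affects read counts, so libraries must wait until RNA from each intact conjugate treatment lines up with untreated RNA on a urea gel.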